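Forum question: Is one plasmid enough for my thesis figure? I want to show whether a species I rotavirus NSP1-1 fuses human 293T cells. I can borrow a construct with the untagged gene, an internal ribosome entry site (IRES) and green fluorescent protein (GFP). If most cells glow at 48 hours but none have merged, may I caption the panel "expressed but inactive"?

**Best answer:** Neither word would be justified. GFP is translated separately, and in 293T cells two species I NSP1-1 proteins give exactly that picture at about 48 hours, although they fuse weakly at 18 hours when expressed alone.

Compare the borrowed plasmid with your untagged gene alone, using the same backbone and equal DNA. Fix separate wells at 18 and 48 hours and stain nuclei and F-actin. Include empty vector, a GFP plasmid and a known fusion protein, which must work for negatives to count. Fusion in either format means your protein is active. If neither fuses, try monkey Cos7 cells and check expression. Don't start by adding C-terminal FLAG, which leaves those two proteins undetectable or mislocalized.

**Comment:** Odd. Has anybody worked out the reason?

**Reply:** It isn't settled. The cassette might reduce NSP1-1 production, or small fused cells might be lost by the second day. Testing both formats at both times covers either possibility, so do that and build your figure from whichever condition shows fusion.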